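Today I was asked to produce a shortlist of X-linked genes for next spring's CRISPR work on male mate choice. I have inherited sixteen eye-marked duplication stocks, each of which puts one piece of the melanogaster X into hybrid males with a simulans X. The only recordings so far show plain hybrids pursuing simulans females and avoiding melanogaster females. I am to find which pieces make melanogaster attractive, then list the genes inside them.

The shortlist depends on whether my assay can see a partial change. If I offer melanogaster females, I could get sixteen zeros even with a relevant gene in the panel. Rejection probably has redundant causes, and I can't expect one piece to remove them all.

I need a less forbidding female who still carries 7,11-heptacosadiene, so I'll use F1 hybrids. That cross should start first: melanogaster virgins a few hours old, confined with double their number of week-old simulans males.

Before scaling up, I'll try melanogaster, F1 and simulans females on plain hybrids and a few lines. I want F1 females to draw some courtship, though clearly less than simulans females. Hybrids with a complete melanogaster X must rank them the other way, or I'm not measuring the species difference. Should melanogaster females draw appreciable courtship after all, I can simply use them.

Otherwise, half of each line gets F1 females and half gets simulans females. A male counts if he courts in three or more of the 30 minutes. Even a gap approaching 30 points needs around 80 males per target, so I should budget for about 2,560 males.

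What is my baseline? Plain hybrids are tempting, but carriers may court less than half as much, perhaps from the eye markers or the extra DNA. Ordinary lines would look shifted. I'll instead subtract each line's simulans fraction from its own F1 fraction, run Fisher's exact tests with Holm correction, and seek positive differences that stand apart from the remaining lines.

Any hit then meets simulans females perfumed with the pheromone or with solvent alone. This approach has a short track record, so I'll also try overlapping duplications before ordering guides, knowing that smaller pieces may lose the effect. My report will label negative regions as unresolved, since recessive melanogaster alleles would stay hidden.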